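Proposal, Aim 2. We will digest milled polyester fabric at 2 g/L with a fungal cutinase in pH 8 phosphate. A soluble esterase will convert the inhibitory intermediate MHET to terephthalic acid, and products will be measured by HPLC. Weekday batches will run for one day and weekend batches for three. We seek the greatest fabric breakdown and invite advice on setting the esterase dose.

Review. One additive is to serve runs of different lengths, and its job is to remove something that builds up gradually. Such an additive has little to offer at first, while any interference can begin on mixing. An esterase dose that suits weekends might therefore cost conversion every weekday.

On PET powder, even a little free MHET hydrolase can lower 24-hour conversion while improving purity, with an intermediate dose winning only near 48 hours. Laboratories disagree, so for fabric this is a suspicion to test. The applicants should fix the cutinase loading and compare esterase-to-cutinase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1, sampling every 12 hours through 72. They should sum all soluble aromatic products, divide by the matching esterase-free total, and choose a dose separately for each batch length. The weekday dose may be zero.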